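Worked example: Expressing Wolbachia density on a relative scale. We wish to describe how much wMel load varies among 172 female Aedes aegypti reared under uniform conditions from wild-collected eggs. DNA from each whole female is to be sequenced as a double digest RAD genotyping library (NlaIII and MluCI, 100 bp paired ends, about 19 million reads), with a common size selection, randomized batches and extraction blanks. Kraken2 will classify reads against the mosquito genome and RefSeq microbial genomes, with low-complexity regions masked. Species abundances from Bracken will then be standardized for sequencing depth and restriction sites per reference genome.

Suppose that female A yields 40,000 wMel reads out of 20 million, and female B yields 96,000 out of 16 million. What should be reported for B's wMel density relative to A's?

Let's follow a wMel chromosome from the mosquito to the sequencer. While the female lives, it sits inside one of her cells, often in the ovary, and its copy number can shift with her age and feeding. Once she is frozen or preserved, replication stops. The bacterium need not survive the waits and transfers, because we only count its DNA, which shares a tube with host DNA from lysis onward.

Next it meets the enzymes, and only fragments with the right ends and length survive size selection. Could that distort our count? The wMel and mosquito genomes may be sampled with quite different efficiencies, which counting restriction sites only partly corrects. However, our chromosome is essentially identical in A and B, so it is cut, selected and amplified in the same way, and the bias cancels. Host restriction sites vary among wild females, but across many thousands of loci that should shift the denominator by roughly a few percent, far short of threefold.

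Finally, our fragment becomes a read and must be recognized. Could stray or misclassified reads swamp it? We would need tens of thousands to erase the difference, which is unlikely with the host genome included and low-complexity sequence masked. Contamination on that scale should also show in the blanks.

So we divide. A gives 40,000 out of 20 million, or 0.2%, and B gives 96,000 out of 16 million, or 0.6%. The restriction-site correction cancels, and we report B's whole-body wMel density, relative to host DNA, as about three times A's.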